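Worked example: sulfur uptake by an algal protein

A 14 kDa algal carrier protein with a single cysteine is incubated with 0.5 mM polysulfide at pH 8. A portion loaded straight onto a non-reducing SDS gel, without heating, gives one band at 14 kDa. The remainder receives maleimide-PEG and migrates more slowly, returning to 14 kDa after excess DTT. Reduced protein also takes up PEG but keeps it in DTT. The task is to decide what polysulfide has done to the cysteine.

The portion loaded before labeling ran entirely as monomer. A reversible PEG shift can mislead when polysulfide has first crosslinked two subunits, because labeling may split that dimer into PEGylated monomers. Such a dimer would have appeared near 28 kDa in the first portion. None did, so the standard interpretation applies.

An ordinary thiol reacts with maleimide to form a thioether, which DTT does not cleave. This explains why the reduced protein keeps its PEG. A cysteine carrying extra sulfur is labeled on its outermost sulfur atom, leaving a sulfur-sulfur bond between protein and tag. DTT cuts that bond and restores the original mobility. With only one cysteine, the protein cannot form an internal bridge either. The result therefore supports a persulfide or a longer sulfur chain on that residue.

The gel does not count sulfur atoms. If the number matters, obtain intact masses with and without iodoacetamide. Relative to reduced protein, an alkylated persulfide is 89 Da heavier, and each further sulfur contributes another 32 Da.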